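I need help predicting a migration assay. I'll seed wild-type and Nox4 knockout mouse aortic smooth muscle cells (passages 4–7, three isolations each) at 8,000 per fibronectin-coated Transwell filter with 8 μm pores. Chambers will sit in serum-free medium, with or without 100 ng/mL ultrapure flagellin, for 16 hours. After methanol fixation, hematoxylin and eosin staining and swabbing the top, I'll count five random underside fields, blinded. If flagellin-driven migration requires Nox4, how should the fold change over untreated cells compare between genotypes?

If I imagine this assay misleading me despite good untreated controls, the first suspect is that an underside count cannot distinguish a cell that crossed from one born there. Flagellin could stimulate division in wild-type cells more than in knockouts. To fake even a 1.5-fold response, though, about half the cells would need to complete an extra division within 16 hours. These are freshly seeded primary smooth muscle cells without serum, and their cycle takes roughly a day or more even with strong mitogens. Cells already committed to dividing would do so with or without flagellin. I would expect any extra division to add only a small percentage, too little to create a substantial genotype difference.

I also wonder whether the knockout cells might attach or move poorly in general, since Nox4 contributes to focal adhesion behaviour. Fibronectin should support attachment in both genotypes, and normalising each isolation to its own untreated filters removes most of any baseline difference. This would only undermine the comparison if knockout counts were close to zero, which the raw untreated counts would reveal. A PDGF condition would help if I wanted to claim that the defect is specific to flagellin, but the prediction does not depend on it.

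So if flagellin-driven migration requires Nox4, I expect wild-type cells to show a fold change clearly above 1, perhaps around twofold as a rough guess, while knockout cells stay near 1. A partial requirement would leave a smaller but real knockout response, and similar increases in both would argue against a requirement. I would judge this by directly comparing the fold changes between genotypes across the three isolations, and would read that difference as migration.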